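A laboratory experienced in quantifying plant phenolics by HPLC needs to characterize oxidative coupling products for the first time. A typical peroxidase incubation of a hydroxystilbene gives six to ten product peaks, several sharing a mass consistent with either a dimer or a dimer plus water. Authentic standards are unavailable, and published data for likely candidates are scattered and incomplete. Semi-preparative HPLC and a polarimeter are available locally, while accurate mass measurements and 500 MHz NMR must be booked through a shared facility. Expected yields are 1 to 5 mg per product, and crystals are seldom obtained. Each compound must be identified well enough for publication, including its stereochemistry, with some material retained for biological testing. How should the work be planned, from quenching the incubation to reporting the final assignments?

I would isolate the products from one scaled-up incubation and establish connectivity, relative configuration and absolute configuration in that order.

Run an analytical time course with controls lacking enzyme or peroxide, then scale to 100 to 200 mg of substrate, adding peroxide slowly. Quench before the dimers decline, using catalase and immediate ethyl acetate extraction. Work in dim light and evaporate below 35 °C. Purify on C18 with water and acetonitrile, trying phenyl-hexyl for unresolved isomers. Avoid methanol in the incubation and strong acid throughout, since they cause adducts and rearrangements. Freeze-dry promptly and reserve a third for bioassays.

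For each product:

- Obtain accurate mass, preferably by negative-mode LC-MS. Water adducts can dehydrate in the source and mimic dimers, so confirm formulas against NMR.
- Record proton, COSY, HSQC, HMBC and ROESY spectra in acetone-d6, plus carbon where quantity permits. Book roughly a night per compound, use 3 mm or Shigemi tubes for the smallest, and recover the samples.
- Assign ring stereochemistry from ROESY and couplings together, since dihydrobenzofuran couplings alone are unreliable.
- For open-chain 8-O-4' water adducts, compare both diastereomers. Threo should have C-7' and C-8' slightly further downfield and the larger H-7'/H-8' coupling in acetone-d6. In DMSO-d6, couplings and ROESY can fail to distinguish them, probably through rotamer averaging. A lone isomer, conflicting results or another open-chain linkage calls for carbon-proton couplings or a cyclic derivative, ideally supported by calculated shifts with DP4+.
- Check enantiomeric composition by chiral HPLC. Peroxidase coupling normally gives racemates, but a near-zero rotation on 1 mg proves little. For enriched or resolved samples, arrange measured and calculated ECD to assign absolute configuration.

Solve the most abundant product first as your reference, and compare literature shifts only in the same solvent. Search by structure, because these dimers often have several names.

Report yields, purity, UV, accurate masses, assigned NMR data and the spectra themselves. Label racemates as such, state the evidence for each configuration, and leave unresolved centres unspecified. Recheck purity just before biological testing, aiming for at least 95 percent.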